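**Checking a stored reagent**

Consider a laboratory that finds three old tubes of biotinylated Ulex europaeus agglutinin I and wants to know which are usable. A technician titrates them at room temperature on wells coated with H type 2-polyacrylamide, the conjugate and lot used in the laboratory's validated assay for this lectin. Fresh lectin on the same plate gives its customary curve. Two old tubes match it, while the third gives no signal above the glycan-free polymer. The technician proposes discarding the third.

A blank result on a single carrier needs caution when the question is which glycans a protein recognizes. An untried conjugate may display a real ligand in a way that the protein cannot use. Claims of non-binding therefore call for both albumin and polyacrylamide conjugates, an additional incubation at 4°C and a check on natural material.

Here the lectin and conjugate are already a validated pair, and the fresh lectin shows that the glycan on this very plate is accessible to this very protein. Presentation is the same for every tube and cannot explain why one fails. One carrier at the usual temperature is enough.

The technician should analyse the plate in the ordinary way, subtracting the polymer blank, plotting signal against lectin concentration and comparing each curve with the fresh reference. The two tubes that match can be kept, provided that they meet the assay's normal acceptance limits. The third can be retested from a new dilution to exclude a pipetting error, and discarded if it remains blank.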